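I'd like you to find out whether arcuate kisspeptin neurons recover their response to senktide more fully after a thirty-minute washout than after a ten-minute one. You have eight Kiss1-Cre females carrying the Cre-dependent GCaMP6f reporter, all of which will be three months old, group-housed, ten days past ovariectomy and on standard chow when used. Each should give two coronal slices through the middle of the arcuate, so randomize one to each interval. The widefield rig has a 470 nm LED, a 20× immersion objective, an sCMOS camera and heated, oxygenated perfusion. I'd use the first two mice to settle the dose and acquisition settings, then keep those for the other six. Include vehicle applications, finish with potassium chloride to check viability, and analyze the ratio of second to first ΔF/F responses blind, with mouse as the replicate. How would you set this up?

My ratio only measures recovery if the signal falls when fewer receptors are available. With a high senktide dose, a partly recovered NK3 receptor pool might still drive enough firing to bring GCaMP6f near its ceiling, particularly after ovariectomy, when these neurons are already active. Both intervals would then give ratios near one. If I use the pilot mice to find the biggest, cleanest response, I could select exactly that condition.

A large dose also takes longer to leave the slice. Senktide resists breakdown, so at ten minutes the cells may still be responding to the first application. A raised baseline would shrink the second ΔF/F and make lingering activation look like poor recovery. I suspect this is the likelier problem, though both point toward a brief, submaximal pulse. Potassium chloride won't resolve either, since it bypasses the receptor.

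Bleaching worries me less, because I only need the LED on around applications, giving both groups similar exposure. The extra twenty minutes could cause some rundown, but that should be modest in oxygenated slices and would work against better recovery at thirty. Randomization handles differences between the two slices, and vehicle applications show what spontaneous activity and solution switching contribute. Six pairs can reveal only a fairly large effect, so I won't divide them among further conditions.

I'll use the four pilot slices to try one-minute pulses from roughly 10 to 300 nM, reserving the last to confirm a dose that gives about half the maximal response and returns to baseline within ten minutes. Then I'll lock the settings and run the six mice as planned, blind and paired. For both responses, I'll measure the rise from the immediately preceding baseline but divide by the original resting fluorescence. If that baseline is still raised at ten minutes, I'll report that the difference may reflect persisting activation.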